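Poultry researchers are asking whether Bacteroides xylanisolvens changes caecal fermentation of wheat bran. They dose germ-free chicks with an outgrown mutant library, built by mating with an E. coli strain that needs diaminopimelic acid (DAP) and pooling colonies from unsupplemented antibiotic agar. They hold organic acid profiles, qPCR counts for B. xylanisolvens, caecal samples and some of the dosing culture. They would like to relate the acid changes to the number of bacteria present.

The acids reflect everything that grew in the chicks. That may include the E. coli donor, since it usually tolerates the antibiotic and withholding DAP can leave survivors. Their frequency is poorly known, and Bacteroides primers cannot count them, so two further measurements are needed.

Suppose a fraction f of the dose is culturable donor. Plate N library cells aerobically with DAP, and a matching sample without it to reveal escapees or other contaminants. The chance of no donor colonies is about exp(−fN). Setting this to 0.05 gives a 95% upper limit of f ≈ 3/N.

Rarer cells could still multiply in an empty gut, so the chicks must be tested too. Shotgun-sequence caecal DNA with germ-free, blank and donor-spiked controls. Each species' reads, r, scale with its cell number times its genome length, L. Therefore:

Species load = [(r/L) / Σ(r/L)] × T,

where the sum covers all bacteria and T is total cells per gram from flow cytometry.

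If donor-specific markers and culture confirm E. coli, report both loads. The acid changes cannot then be assigned to Bacteroides alone.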